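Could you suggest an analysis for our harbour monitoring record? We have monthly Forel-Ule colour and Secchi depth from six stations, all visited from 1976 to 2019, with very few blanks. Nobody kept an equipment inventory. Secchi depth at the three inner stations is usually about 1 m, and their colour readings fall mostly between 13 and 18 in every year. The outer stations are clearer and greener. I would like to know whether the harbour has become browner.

You can test the whole record as usual. False browning arises when early crews carried only the Forel set (classes 1-11) and the Ule set (12-21) arrived later. Its sign is a run of years in which even turbid water almost never reaches 12. Your inner stations read 13 to 18 every year, so the brown standards were in use throughout, and no period needs excluding on that account. Plot each station's series, run a seasonal Kendall test allowing for serial correlation, and report the colour trends alongside those in Secchi depth.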